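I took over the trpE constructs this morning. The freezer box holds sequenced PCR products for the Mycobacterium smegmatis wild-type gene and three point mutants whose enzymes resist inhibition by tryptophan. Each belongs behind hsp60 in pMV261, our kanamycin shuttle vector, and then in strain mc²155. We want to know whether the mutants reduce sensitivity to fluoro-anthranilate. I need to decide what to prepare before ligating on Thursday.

My habit would be to make minipreps from DH5α first. But hsp60 is active in E. coli, and an uninhibited synthase on a multicopy plasmid could deplete chorismate or pile up anthranilate. I could get the wild type easily and never see a correct mutant, however many colonies I picked. I cannot assume that LB or leaving out the partner subunit will help. The mutant ligations must therefore go straight into mc²155.

1. I will have electrocompetent mc²155 ready before Thursday and save most of each mutant ligation for it. The wild type can take the ordinary route.
2. I will clone directionally and include a vector-only ligation, since empty clones cost days in this host.
3. I will desalt into water and start with 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Ligations transform poorly, so the entire recovery goes onto 25 µg/mL kanamycin for three to five days.
4. I will run colony PCR with one vector primer and one insert primer, which shows orientation and ignores chromosomal trpE. The busier the vector-only plate, the more colonies I will screen.
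5. I will amplify the promoter and full insert from positives, then digest and sequence those products. Rescuing plasmids into E. coli would bring the problem back.
6. I will test fluoro-anthranilate in medium without tryptophan. The mutant alleles are dominant and should lower susceptibility, while the wild-type construct should match empty vector.

The support for this is thin, toxicity is only the likely explanation, and I am extrapolating from BCG. As a check, I can give DH5α a small share of all four ligations. Getting only the wild type would suggest selection against the mutants, and I would fully sequence any stray mutant clone in case it is inactivated. If the wild type fails too, I will examine my ligation and cells first.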